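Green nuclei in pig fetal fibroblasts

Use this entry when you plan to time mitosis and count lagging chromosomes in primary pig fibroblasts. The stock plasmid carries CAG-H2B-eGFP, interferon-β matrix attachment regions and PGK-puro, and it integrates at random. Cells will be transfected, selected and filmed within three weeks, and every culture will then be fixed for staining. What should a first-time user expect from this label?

Expect bright nuclei and chromosomes that are easy to follow through division. This construct causes trouble when it is used to make pigs, which can pass early expression checks and then develop severe neurological disease at three to five months. A new line of animals therefore calls for a knock-in at one beta-actin (ACTB) allele. Here every culture is fixed within three weeks and no animal is produced, so the stock plasmid is appropriate.

1. Start with healthy, early-passage fibroblasts. Primary cells divide more slowly as they age, and you need plenty of mitoses.

2. Find the lowest puromycin concentration that kills untransfected cells, because sensitivity varies between isolates.

3. Transfect the plasmid using your usual fibroblast settings, and keep a mock-transfected dish. That dish reveals background fluorescence and any damage from handling.

4. Allow about two days for recovery, then select until the mock cells have died. The pause gives transfected cells time to express resistance.

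5. Inspect the survivors for uniform nuclear signal. Expect brightness to differ between colonies, since copy number and insertion site vary. This early screen is the right way to confirm labeling.

6. Keep cultures with evenly labeled, normally shaped nuclei. Check that the fluorescence follows the condensed chromosomes in dividing cells, as that shows the label is in chromatin.

7. Seed the cells in glass-bottomed dishes at a density that leaves room to grow, because crowded fibroblasts stop dividing.

8. Film every few minutes with temperature and carbon dioxide controlled. Use the least light that resolves chromosomes, since excessive illumination can itself delay mitosis.

9. Score mitotic duration and lagging chromosomes by the same criteria in every dish so that the results are comparable, and fix the cultures on schedule.

If the screen shows even nuclear labeling, proceed with the CAG plasmid as it stands.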